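A scrap of native protein, left attached to a fluorescent reporter, can ruin its validation. The antibody meant to show where the natural protein lies binds the reporter too, so stain and glow overlap beautifully even in the wrong cells. What look like two witnesses are one molecule, seen twice.

Whenever observations have a single source, their agreement can feel far more persuasive than it should. Yeast genetics offers an example.

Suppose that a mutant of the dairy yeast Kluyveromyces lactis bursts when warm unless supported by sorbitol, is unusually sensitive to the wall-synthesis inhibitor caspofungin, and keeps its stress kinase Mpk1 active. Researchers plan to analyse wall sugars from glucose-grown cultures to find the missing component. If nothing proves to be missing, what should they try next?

The three symptoms, like the stain and the glow, have one source: a wall under stress. In baker's yeast, they can all arise when trapped glycerol raises internal pressure against an apparently reinforced wall. That is only a suspicion in the dairy species, but if it holds, ever finer wall chemistry would be hunting a nonexistent deficiency.

The next experiments should separate wall from pressure. Compare how quickly mutant and normal cells lyse in the wall-digesting preparation Zymolyase, with enzyme-free controls. Measure glycerol inside unstressed cells. Finally, disable glycerol synthesis, confirm that glycerol falls, and retest the symptoms. If pressure is responsible, the mutant should digest slowly, hold extra glycerol, and recover when it can no longer make it.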